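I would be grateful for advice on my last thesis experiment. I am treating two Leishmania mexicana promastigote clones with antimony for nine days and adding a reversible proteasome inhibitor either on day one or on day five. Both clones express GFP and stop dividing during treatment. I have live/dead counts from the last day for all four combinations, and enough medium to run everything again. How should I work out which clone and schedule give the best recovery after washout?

Quiescent parasites can score as live and remain fluorescent although most will never multiply again, even when the inhibitor is reversible. A clone with hardly any visible survivors may recover more often, so your counts cannot settle the order.

Use the repeat to follow independent washed cultures for all four combinations, plus antimony-only controls. Examine them weekly and passage any that multiply to confirm recovery. At a date chosen beforehand, calculate the proportion regrown in each group and its binomial interval. Compare these proportions, and record the remainder as showing no regrowth by that date.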